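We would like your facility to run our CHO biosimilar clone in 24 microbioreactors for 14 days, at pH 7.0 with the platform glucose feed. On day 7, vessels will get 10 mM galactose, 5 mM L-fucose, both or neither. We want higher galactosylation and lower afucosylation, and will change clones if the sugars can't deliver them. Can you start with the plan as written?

One part needs discussion: both precursors arrive once, in small amounts, while a related nutrient keeps arriving in bulk. Additives can look much weaker than they are in such a design, perhaps because they make up so little of the available pool. With your glucose feed intact, flat profiles could cost you a clone that is quite adjustable.

Galactose and fucose can work as replacements for fed glucose after failing as additions to it. We suggest reassigning vessels to galactose at 21, 42 and 83% of the sugar mass, and fucose at 17, 33 and 67%, at every feed from day 7. Keep glucose-only controls. For the combination, try 42% galactose with 33% fucose, staying under about 85% in total. We will monitor glucose, osmolality and viability, as well as titer, which high fucose can cut by about a fifth.

Other groups report inconsistent outcomes, and the gain may reflect dose or timing. To check it for your clone, let us also run the middle dose of each sugar, on the same schedule, over undiminished glucose.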